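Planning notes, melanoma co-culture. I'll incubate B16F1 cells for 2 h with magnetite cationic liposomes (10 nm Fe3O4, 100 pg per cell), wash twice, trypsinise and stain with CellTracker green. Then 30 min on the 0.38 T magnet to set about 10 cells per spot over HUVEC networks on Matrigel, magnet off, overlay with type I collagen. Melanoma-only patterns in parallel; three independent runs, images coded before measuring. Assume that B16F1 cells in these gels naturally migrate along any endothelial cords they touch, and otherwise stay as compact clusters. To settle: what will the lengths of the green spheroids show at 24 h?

The green spheroids touching HUVEC cords will be longer at 24 h, stretched along the cords, while those in melanoma-only gels will stay short and round. Spots in the co-culture that miss a cord should also stay compact, so length will depend on endothelial contact.

Each spot starts with about 10 cells, which would make a cluster roughly 40 to 60 µm across. Around one doubling in a day adds only about a quarter to the diameter of a compact ball. The same cells spreading along a cord could cover roughly 100 µm or more, so migration should stand out clearly from growth. CellTracker green will survive that much dilution and distinguish the melanoma cells from the unstained cords.

Could the magnetite load harm the cells or change their growth enough to spoil this? At about 5 g/mL, 100 pg occupies roughly 20 fL, or around 1% of a cell's volume, even if all of it is taken up. Magnetite is fairly inert over a day, the liposome exposure lasts only 2 h, and the excess is washed off. The magnet is removed before the overlay, so no applied field holds the clusters together or pulls them into lines. Both arms get the same loading, and a modest change in growth would barely alter length or create alignment with the cords. The cells would have to be largely immobilised or killed to erase the difference, which is unlikely with this treatment. The labelling can stay as planned.

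I'll measure the longest axis of each green spheroid on the coded images, record whether it touches a cord, and compare conditions using the three runs as the replicates. The co-culture should have a greater mean length and a wider spread, with the longest spheroids following the endothelial network.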